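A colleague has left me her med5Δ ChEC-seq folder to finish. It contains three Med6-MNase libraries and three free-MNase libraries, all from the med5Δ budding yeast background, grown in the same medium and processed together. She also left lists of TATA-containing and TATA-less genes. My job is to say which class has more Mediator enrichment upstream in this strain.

A Mediator deletion makes me think about the denominator. Dividing by free MNase causes trouble when I compare genotypes and the mutation changes how much control enzyme is made or how it cuts. The two ratios then rest on different baselines, and I would need transcription end sites within each library as a reference.

Here, though, there is only one genotype. Both gene classes sit in the same nuclei and are read from the same libraries. Whatever the deletion does to enzyme abundance, both classes receive the same dose. Free MNase can do its ordinary job of showing how readily each promoter is cut without targeting, so I'll use the standard ratio.

1. I'll check that her lists match my genome annotation and freeze them before viewing the signal.
2. I'll define the 500 bp upstream of every transcription start site, reversing direction for minus-strand genes.
3. I'll sum the signal in those windows for all six libraries and convert it to counts per million.
4. I'll plot replicates against each other, find the control count below which ratios become erratic, and apply that cutoff to both classes.
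5. I'll average the replicates that agree, keeping fusion and control apart.
6. For each gene, I'll calculate log2(Med6-MNase/free MNase).
7. I'll plot the two distributions, report the difference between their medians, and compare them with a Wilcoxon rank-sum test.
8. I'll confirm that the direction holds in each replicate, and look at some high-scoring promoters in the browser to make sure that they have real fusion peaks.

My write-up will state which class, if either, is more enriched over free MNase in med5Δ cells, and by how much.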